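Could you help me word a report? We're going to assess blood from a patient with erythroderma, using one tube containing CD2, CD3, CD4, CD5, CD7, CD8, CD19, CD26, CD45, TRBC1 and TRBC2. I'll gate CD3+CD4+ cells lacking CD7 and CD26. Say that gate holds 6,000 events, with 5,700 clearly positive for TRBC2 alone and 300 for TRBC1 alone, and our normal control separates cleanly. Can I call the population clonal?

Yes, on those figures you can report a TRBC2-restricted population.

Trouble arises when TRBC1 is the only isoform stained. That approach often produces artefactual dim subsets, and even a negative population cannot be assumed to express TRBC2. Your tube measures both isoforms directly, and the cells would fall clearly into one group or the other. Your gate also owes nothing to either TRBC stain and comfortably exceeds the 200 events needed.

Go ahead with the ordinary calculation. Divide the TRBC2-positive count by the TRBC1-positive count, which gives 5,700 divided by 300, or 19. Restriction is indicated by a ratio above 5.7 or below 0.18, so this population, at 95% TRBC2, qualifies without further staining.

Next, express its size as a percentage of lymphocytes. Whether a clone represents malignancy depends on its size, its phenotype and the clinical picture, so the dermatologist will need that figure. Report a CD4+, CD7-negative, CD26-negative T-cell clone with TRBC2 restriction, to be read with the skin findings.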